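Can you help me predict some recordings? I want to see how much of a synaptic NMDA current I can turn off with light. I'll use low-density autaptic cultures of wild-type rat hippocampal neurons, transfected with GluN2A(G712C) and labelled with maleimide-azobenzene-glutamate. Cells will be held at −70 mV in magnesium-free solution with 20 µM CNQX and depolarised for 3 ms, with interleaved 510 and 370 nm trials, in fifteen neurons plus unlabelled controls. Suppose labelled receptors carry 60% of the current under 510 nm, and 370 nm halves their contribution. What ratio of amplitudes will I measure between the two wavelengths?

Under 510 nm, your current has a labelled share of 0.60 and a light-insensitive share of 0.40, which includes native receptors and any mutant ones that escaped labelling. Halving the first leaves 0.30 + 0.40 = 0.70. The direction fits the chemistry, since 370 nm drives the azobenzene to cis, where the tethered ligand antagonises at this attachment site, and 510 nm relieves the block.

One possible concern is that extra GluN2A changes the number or subunit composition of synaptic receptors. It may well speed the decay or alter the total current. However, you compare wavelengths within the same cell, and your 60% already describes the current after transfection. Overexpression affects how well the result represents an untouched synapse, but it does not change this ratio.

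The other is whether the measured amplitude contains anything besides NMDA current. The 3 ms depolarisation produces large sodium and capacitive transients, but these are mostly over before the slower NMDA response peaks. CNQX removes the AMPA component, and magnesium-free solution allows NMDA current at −70 mV. CNQX also competes somewhat at the glycine site, but with adequate glycine this is minor and common to both wavelengths. An appreciable contaminant would be needed to matter: even one making up 10% of the measured amplitude would only move the ratio to 0.73. Interleaving deals with slow rundown, and the unlabelled cells will reveal any direct effect of the light.

You should measure a 370 nm to 510 nm amplitude ratio of about 0.70, meaning that light turns off 30% of the synaptic NMDA current. The inverse ratio is about 1.43, and unlabelled controls should give about 1.0.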